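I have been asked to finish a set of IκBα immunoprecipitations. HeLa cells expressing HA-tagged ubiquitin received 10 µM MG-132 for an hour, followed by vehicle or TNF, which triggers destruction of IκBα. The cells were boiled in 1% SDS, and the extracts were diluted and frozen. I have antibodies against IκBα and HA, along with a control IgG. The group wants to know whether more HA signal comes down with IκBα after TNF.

These extracts were boiled in SDS, which breaks up noncovalent complexes. The HA signal that follows IκBα onto the beads should therefore be ubiquitin covalently attached to it.

I would hesitate over MG-132 if I were looking for proteins that bind IκBα. Blocking the proteasome can weaken a real association with a degradation substrate even as recovery of the bait and another partner improves. For that job I would stimulate briefly without the drug, and I would retest any negative obtained only in its presence.

Here I have no binding partner to preserve. I need the ubiquitinated protein to survive until harvest, and the inhibitor is the right tool for that, so I will use the samples as they are.

I will precipitate IκBα from equal amounts of extract, run the control IgG on the TNF sample, and blot for HA and IκBα. Then I will compare the high-molecular-weight HA signal between treatments, allowing for bait recovery. An increase with TNF and a clean IgG lane would answer the question.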